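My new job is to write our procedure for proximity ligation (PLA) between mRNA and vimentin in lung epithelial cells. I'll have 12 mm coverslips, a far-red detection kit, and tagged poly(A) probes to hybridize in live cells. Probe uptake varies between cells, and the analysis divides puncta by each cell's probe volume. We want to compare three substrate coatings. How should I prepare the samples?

Uneven uptake is the obvious worry, but dividing by probe volume already allows for it.

What that division can't catch is a loss affecting only the numerator. Any treatment that spares the ingredients of a signal while hampering its production will look harmless in the component images and still pull the ratio down.

Fixation could do exactly that to me. If I copy the paraformaldehyde step from in situ hybridization, probe volume and vimentin staining can look fine while puncta go missing. Crosslinking might be why, although that's only a suggestion. All three coatings could read low, making their differences harder to resolve.

My RNA will be hybridized before any fixative touches it, so vimentin gets priority. Methanol with acetone outperforms 1% paraformaldehyde for this PLA, in PBS or cytoskeletal buffer alike, without measurably costing probe signal. I'll write in 15 minutes' recovery, 10 minutes of methanol and 2 of acetone at −20 °C, and three PBS washes.

As the evidence is slim, I'll first compare the fixations twice, on about 30 cells each, with untagged probes and 6 mM acrylamide for 4 hours as separate controls. The deciding number will be specific PLA puncta per probe volume.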